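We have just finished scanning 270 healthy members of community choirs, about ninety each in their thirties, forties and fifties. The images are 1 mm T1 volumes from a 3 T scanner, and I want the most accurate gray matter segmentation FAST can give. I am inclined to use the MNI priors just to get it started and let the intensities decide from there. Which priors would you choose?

I would make your own. Letting intensities take over does not undo an MNI start, which can leave you with too little gray matter and a worse result than using no priors. Averages of such runs inherit part of the problem.

Begin by segmenting all the singers prior-free. Bring their partial volume maps into a separate template for each of your three decades, and average tissue by tissue. Finally, register the appropriate averages back to each singer and rerun with `-A`, `-a` and `-P`, so they inform both initialization and final classification.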